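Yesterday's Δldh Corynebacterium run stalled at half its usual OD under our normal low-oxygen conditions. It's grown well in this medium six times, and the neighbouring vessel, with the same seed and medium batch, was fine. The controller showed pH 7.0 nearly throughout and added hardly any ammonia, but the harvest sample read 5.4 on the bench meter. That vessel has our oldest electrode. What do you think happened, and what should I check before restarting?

Most likely the pH measurement failed and the culture acidified until it stopped growing. A cracked electrode or shorted connector gives about 0 mV, which reads as pH 7, so the controller saw no reason to dose. A Δldh strain still makes acetate and succinate at low oxygen, and pH 5.4 is enough to explain the stall.

Before restarting, check these in order:

- Put the electrode in pH 4 and 7 buffers without recalibrating. If it stays near 7 in both, responds slowly or has a slope below about 90 to 95%, the measurement is at fault.
- Connect a good electrode to the same cable and channel. If that reads correctly, discard the old one. Otherwise, dry the connector, swap the cable and check the transmitter.
- If everything passes, check the bench meter and whether the sample sat warm before reading, since cells keep making acid. I would still retire the electrode, because fouling or a blocked junction can show up only in broth.

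Restart with fresh seed, a newer electrode and a primed ammonia line, leaving the medium alone. Compare against an immediately measured offline sample after autoclaving, a few hours after inoculation and then twice daily, investigating any gap above 0.2 units. Overlay base addition on a good run too, as flat pH with no dosing during growth is your earliest warning.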